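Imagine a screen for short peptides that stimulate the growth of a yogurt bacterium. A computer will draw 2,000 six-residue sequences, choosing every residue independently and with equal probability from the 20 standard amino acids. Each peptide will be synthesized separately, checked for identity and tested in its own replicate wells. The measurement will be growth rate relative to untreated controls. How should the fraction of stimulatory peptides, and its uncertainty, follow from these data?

Count every peptide as one independent observation. The justification comes from how the sequences will be generated.

Start with the chance of resemblance. Two independently drawn residues match with probability Σp², where p is the frequency of each amino acid. Two peptides of length L therefore differ at L(1 − Σp²) positions on average.

For 50 random residues, that is about 47 differences, so nearly identical sequences cannot be coincidences. Yet E. coli plasmid libraries of such peptides can contain families of close relatives, with one holding about a fifth of retained sequences. Those data need clustering, with families as the units, because relatives of similar fitness repeat the same evidence.

Now put in this screen's values. Here Σp² = 1/20 and L = 6, giving 5.7 differences on average. Of the 20⁶, or 64 million, possible sequences, 1 + 6 × 19 = 115 lie within one mismatch of any given peptide. A set of 2,000 contains about two million pairs, so the expected number of pairs that close is about 2,000,000 × 115/64,000,000, or between three and four.

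A few lookalikes are thus expected by chance. Each is still its own computer draw, made and measured separately, and none descends from another. Merging them would discard valid observations.

Next, define a hit as a peptide whose growth rate significantly exceeds the controls under a threshold fixed in advance. Each draw has the same probability q of yielding a hit. The number of hits k among n independent draws is then binomial, with variance nq(1 − q).

It follows that the estimate is r = k/n, with standard error √[r(1 − r)/n]. An approximate 95% interval is r ± 1.96 standard errors, and a Wilson interval is better when hits are few.

Keep all 2,000 peptides in the denominator, and report k/2,000 with its binomial interval.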